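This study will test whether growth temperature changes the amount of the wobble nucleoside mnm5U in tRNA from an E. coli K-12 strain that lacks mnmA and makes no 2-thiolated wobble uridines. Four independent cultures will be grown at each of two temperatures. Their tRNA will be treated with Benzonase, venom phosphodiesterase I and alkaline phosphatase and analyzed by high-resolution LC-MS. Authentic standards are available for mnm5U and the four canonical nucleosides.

The usual approach is to calibrate the free nucleoside alone, which misses any residue that leaves the digest in another form. With these enzymes, that matters for mnm5s2U and its selenium and geranyl counterparts, which can persist as dinucleotides or emerge as unidentified products 154 Da heavier. Our strain makes no 2-thiolated wobble uridines, from which those counterparts also derive. Our analyte is the 2-oxo compound, for which the heavier product was not seen in the limited evidence available. We will therefore use ordinary calibration.

1. We will digest equal masses of tRNA under identical conditions, processing both temperature groups together. As in any nucleoside assay, a pooled sample will first be used to choose an incubation time at which release has leveled off.

2. Standard curves will bracket the expected concentrations of mnm5U and the canonical nucleosides. A dilution series of the pooled digest will test for ion suppression.

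3. Injection order will be randomized. An enzyme-only blank will show background, and periodic injections of the pool will track instrument drift.

4. We will extract protonated mnm5U at m/z 288.119 and require its retention time and fragments to agree with the authentic compound.

5. Each amount will equal the peak area minus the curve's intercept, divided by its slope and corrected for dilution. Samples above the calibrated range will be diluted and rerun, and those below the quantification limit will be flagged.

6. The outcome will be 1,000 × moles of mnm5U divided by the summed moles of the four canonical nucleosides, which adjusts for differences in RNA input.

7. We will compare temperatures by Welch's t-test on log-transformed outcomes, with the culture as the unit of replication, and give the fold change with its 95% confidence interval.

Values that pass these checks will be reported as quantitative mnm5U contents, based on the free-nucleoside peak.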